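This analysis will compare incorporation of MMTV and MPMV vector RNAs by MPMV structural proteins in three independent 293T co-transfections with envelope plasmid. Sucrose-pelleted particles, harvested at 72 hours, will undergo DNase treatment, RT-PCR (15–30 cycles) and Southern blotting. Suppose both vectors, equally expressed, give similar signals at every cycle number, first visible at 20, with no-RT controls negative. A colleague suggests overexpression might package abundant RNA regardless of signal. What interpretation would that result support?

Your colleague's mechanism exists, since retroviral particles do pick up cellular RNA, so the useful question is whether it could match the signal from MPMV's own vector. As a rough estimate, a cell holds a few hundred thousand mRNAs, and a well-expressed vector might contribute a few thousand, or about 1%. If each particle took a few mRNAs at random, you would get a few vector copies per hundred particles. Selective packaging can supply up to two per particle. Even allowing for incomplete occupancy, that suggests a gap of roughly ten- to a hundredfold, or three to seven PCR cycles.

To close that gap, the MMTV vector would have to make up a large fraction of all mRNA, or the MPMV vector would have to gain almost nothing from its own packaging signal. Overexpression can erode selectivity, but with equal expression and a functional MPMV vector, complete loss is the less likely explanation. Release in vesicles faces the same difficulty, because it would have to swamp proper packaging of the MPMV RNA.

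The other way to get false equality is saturation of the PCR or blot. That could easily affect your 30-cycle samples, but both signals are absent earlier and emerge together at 20, where a tenfold difference should be obvious. A difference of two- or threefold could escape you. The negative no-RT controls also exclude plasmid as a meaningful source of the bands.

The result would therefore support efficient cross-packaging: MPMV particles incorporate MMTV vector RNA at a level broadly comparable to their own under these conditions, assuming similar particle yields. Indiscriminate uptake is unlikely to be the main explanation. To go further and attribute incorporation to a particular MMTV sequence, you would need an equally expressed vector with that sequence deleted.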